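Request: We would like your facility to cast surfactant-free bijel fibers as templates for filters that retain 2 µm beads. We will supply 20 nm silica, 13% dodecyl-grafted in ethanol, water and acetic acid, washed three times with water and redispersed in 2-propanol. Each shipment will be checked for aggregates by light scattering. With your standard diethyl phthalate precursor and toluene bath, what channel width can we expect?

Reply: Aggregates could spoil a fine template, but your scattering check covers that. I am more concerned that the particles pass from a reaction, through rinses with no defined endpoint, into a new medium. Material handled this way can look clean and well dispersed while its surface charge still reflects the last rinse.

In your case the catalyst leaves that rinse near pH 3, and the effect survives the move into 2-propanol. Expect a steep radial gradient, with interior channels around 10 µm wide, so retaining 2 µm beads would depend on a finer rim that may not be enough. You might then decide that bijels cannot make such a filter.

One might suppose that weakly charged particles would reach the interface sooner and lock in smaller channels. This system does the opposite, and the reason has not been established. More ionized particles give roughly tenfold finer domains with very little change in contact angle.

Please therefore raise the dispersion to pH 7–8 after the third wash and before adding any alcohol. For 13% coverage, aim for a measured pH of 8, using small additions of 0.1 M NaOH. Centrifuge and redisperse twice in 2-propanol, and send it at 30–40 wt% solids with the final aqueous pH on the label. We would then expect sub-micrometer channels. Since even fine networks can contain larger cavities, we will image the full fiber radius before you begin the bead tests.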